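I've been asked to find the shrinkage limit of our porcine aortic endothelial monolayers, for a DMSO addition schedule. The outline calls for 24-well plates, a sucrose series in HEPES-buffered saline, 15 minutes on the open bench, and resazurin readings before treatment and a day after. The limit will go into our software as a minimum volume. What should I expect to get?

I might fret about pH drifting outside the incubator, but HEPES takes care of that.

Less obviously, the outline treats an additive as if it did only the job it was chosen for. If an additive does further harm, the total still looks like one ordinary dose response. I would get a convincing curve that falls too soon, and the software would prescribe extra DMSO steps to avoid a volume that might be harmless.

I can't assume that sugar is the gentle choice. With adherent endothelium, sucrose can cost more cells than NaCl at an equal nominal osmolality. Experience elsewhere is mixed, so I'll test this in our pig cells. I'll make both series from one batch of buffer, covering 500 to 4000 mOsm/kg, check the osmolalities, and expose them in the same session. Then I'll enter a volume based on the less forgiving curve. If both hold up comfortably at 1500, with isotonic at 300, that means 20% of the osmotically active volume.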